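An addition seems to do little when something has got there first. I've been reading about a protein that pairs up on receiving an iron–sulfur cluster. It can emerge from purification already paired without one, probably bridged by a stray colourless metal, so the cluster seems irrelevant to pairing. Having added nothing doesn't prove that a sample is in its resting state.

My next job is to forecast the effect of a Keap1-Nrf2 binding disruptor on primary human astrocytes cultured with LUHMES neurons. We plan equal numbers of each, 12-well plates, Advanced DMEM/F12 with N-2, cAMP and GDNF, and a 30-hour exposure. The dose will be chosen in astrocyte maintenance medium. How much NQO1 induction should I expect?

I'd be assuming that cells in new surroundings are still at rest, when those surroundings could pre-empt the drug. My vehicle wells correspond to the already paired protein, and the disruptor to the cluster whose importance gets missed.

The analogy can't give a size, but this medium is known to raise astrocytic Nrf2, even without neurons, cAMP or GDNF. I should expect roughly 1-fold, even from a good compound.

A metal can be chelated away, whereas my culprit is unidentified, so replacing the base comes ahead of supplement omissions or extra wells. I'll test astrocytes alone in Neurobasal/B-27 beside both existing media, using vehicle or 40 µM dimethyl fumarate for 30 hours. If its baseline stays near maintenance and induction survives, I'll check differentiation and the disruptor in co-culture.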